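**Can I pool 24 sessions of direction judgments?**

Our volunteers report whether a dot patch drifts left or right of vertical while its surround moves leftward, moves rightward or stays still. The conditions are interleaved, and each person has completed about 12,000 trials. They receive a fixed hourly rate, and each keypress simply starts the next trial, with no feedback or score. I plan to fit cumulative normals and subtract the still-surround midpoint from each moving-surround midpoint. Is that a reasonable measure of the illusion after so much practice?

**Best answer:** Yes, go ahead.

Long experiments like this run into trouble when choices earn rewards. A monkey paid for reporting physical direction finds that its errors in each surround fall mostly on one side, and it learns a criterion that offsets the illusion. Paying randomly on ambiguous trials leaves that incentive on the others. For such an animal, you would estimate each surround's perceptual shift during the session, separately from a shared decision bias, and put the reward boundary there.

Your volunteers, however, get no feedback and earn the same whatever they press. Nothing tells them which answers were physically wrong, and compensating gains them nothing. There is no reward boundary to move.

Fit each person's three curves, allowing for lapses and different slopes, and take the midpoint differences as planned. Subtracting the still condition removes any key preference common to all three. Report the two motion directions separately, since their effects may be unequal, and bootstrap over sessions for confidence intervals. Plot the shifts by session as you would before any pooling.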